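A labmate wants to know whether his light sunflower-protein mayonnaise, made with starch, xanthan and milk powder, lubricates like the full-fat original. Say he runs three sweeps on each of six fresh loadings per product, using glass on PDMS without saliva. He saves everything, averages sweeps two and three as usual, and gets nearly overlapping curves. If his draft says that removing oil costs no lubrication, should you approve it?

The claim is premature. In these mayonnaises, friction falls as a loading is swept again, proportionally more in the light product, so omitting sweep one can nearly erase a real difference. Whether the mayonnaise or the surface changes, successive sweeps are not independent replicates, and pooling all three would dilute the gap.

Have him retrieve the first sweeps and, at each speed, average each sweep number separately across the six loadings. Withhold approval until he compares products sweep by sweep. If they start apart and then converge, he should report exactly that.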